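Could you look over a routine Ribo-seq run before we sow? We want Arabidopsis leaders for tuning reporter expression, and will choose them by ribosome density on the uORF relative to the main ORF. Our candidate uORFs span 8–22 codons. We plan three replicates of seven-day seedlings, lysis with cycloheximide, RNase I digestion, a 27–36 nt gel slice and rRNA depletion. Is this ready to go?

You are keeping fragments of certain lengths and then comparing counts between two quite different kinds of region. That is fair only if both lose the same share. When length depends on what a particle was doing, a size selection also selects by activity.

Ribosomes with an occupied A-site protect about 28–36 nt, but those inferred to have a vacant one protect about 21–25 nt, even with cycloheximide. The short class can be enriched near start codons and, on one lab's evidence, at stops and in leaders. Your uORFs contain little else, so their ratios would probably come out low, and you could mistake a heavily occupied uORF for a mild one.

Results differ between labs, and short footprints are usually a minority, so the error may be slight. Your slice, however, discards the very reads needed to find out. Cut about 20–38 nt instead. Define the classes by plotting both read ends around stop codons for each length: they should share 5′ ends and differ by about 8–12 nt at the 3′ end. Confirm that the short reads are periodic, then calculate each candidate's ratio from short, long and combined per-codon densities. If the ranking shifts, choose your leaders from the combined values.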